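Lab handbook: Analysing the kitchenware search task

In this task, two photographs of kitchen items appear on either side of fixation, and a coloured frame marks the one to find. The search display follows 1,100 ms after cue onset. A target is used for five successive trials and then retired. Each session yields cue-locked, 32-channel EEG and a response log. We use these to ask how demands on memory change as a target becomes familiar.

Establish the late wave's polarity and scalp distribution before you name it. Photographs can elicit a negative slow wave that fades with repetition, and the resulting voltage rise mimics a growing late positive component (LPC), falsely implying greater load.

1. Apply an averaged-mastoid reference and a baseline of −200 to 0 ms, since polarity depends on the reference.
2. With repetitions pooled, inspect Fz, Cz, Pz and the 475–700 ms map. This distinguishes a sustained frontocentral negativity from a centroparietal LPC.
3. For the negativity, extract signed Cz means over that interval. Positive peaks misrepresent it, and rectifying discards its sign.
4. Measure the N2 (Cz, 200–250 ms) and N400 (map-selected sites, 350–450 ms) separately. A late effect sharing the N400's map and repetition pattern may be lingering familiarity.
5. Test all five presentations by Greenhouse–Geisser-corrected ANOVA. Calculate later presentations minus the first, because a positive value identifies a diminished negativity.
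6. Compare with performance and contralateral delay activity before making memory claims, as support for the slow-wave label is still thin.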